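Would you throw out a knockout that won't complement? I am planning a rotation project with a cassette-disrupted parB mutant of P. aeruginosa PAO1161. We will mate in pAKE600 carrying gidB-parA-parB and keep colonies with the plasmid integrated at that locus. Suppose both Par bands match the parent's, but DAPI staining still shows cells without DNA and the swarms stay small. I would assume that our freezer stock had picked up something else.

Keep the stock, because you would be one round of selection away from a much better test. This kind of integrant can have normal-looking ParA and ParB while segregation, swimming and swarming remain defective. Completing the exchange to a wild-type locus corrects those defects.

The evidence for the integrant's failure is an unquantified observation with one construct and one allele, so you may see partial rescue of segregation. Nobody knows the cause. A slight ParA to ParB imbalance is one possibility, and disturbance of nearby genes or the replication origin is another.

1. Grow the integrant without selection for the vector, then plate on sucrose. The sacB gene on pAKE600 lets you select the second crossover.
2. Screen for loss of both the vector marker and the disruption cassette, since some colonies will keep the null allele. Confirm the wild-type locus by PCR and sequencing. Everything else depends on having this verified strain.
3. Culture it beside the parent, mutant and integrant. Match the medium and growth phase, because each changes the anucleate fraction.
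4. Record growth, swimming, swarming and ParB foci individually. Repeat both blots, but read them only as measures of protein amount.
5. Count DAPI-stained samples of all four strains. Expect about 2% anucleate cells in the mutant during exponential growth in rich medium, and score at least 1,000. Score about 5,000 for the revertant. If you find none, the 95% upper bound is about 3/N, or 0.06%.

If you suspect that the plasmid itself does harm, introduce it into both parent and mutant, and compare a few independent clones with their recipients using motility plates and anucleate counts. Redesign it if the wild type suffers.

If the revertant is normal, attribute the defects to the disrupted locus and carry on with your stock. If it is still defective, start looking for a second mutation.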